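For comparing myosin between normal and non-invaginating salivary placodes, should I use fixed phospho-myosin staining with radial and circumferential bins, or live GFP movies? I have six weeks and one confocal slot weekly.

Go with fixed staining. Six confocal sessions can give you dozens of placodes, whereas movies would yield only a few per genotype, and you can prepare samples between slots.

Use the first session to test the antibody, because phospho-myosin staining is sensitive to fixation. Start with fresh 4% formaldehyde for 20 minutes and hand devitellinisation, and include E-cadherin and a placode marker such as CrebA. If the signal is poor, fix Sqh-GFP embryos instead, provided the stock exists. Stain mutants and siblings together, identifying them by a marked balancer.

Over the next three or four sessions, collect 10 to 15 embryos per genotype at identical settings, with 0.3 to 0.5 µm steps. Stage them from late 10 to 11 by features outside the placode. Non-invaginating placodes have no pit, so centre your bins on its expected dorsal-posterior position, using the same landmarks in both groups.

Bin junctions within 30 degrees of radial or circumferential and calculate one intensity ratio per embryo. Invagination can rotate myosin-rich junctions between bins, changing this ratio without recruitment. That may not hold in placodes, so check whether junction orientations differ between genotypes. If so, compare each cell's polarity amplitude regardless of direction (the second harmonic of junction intensity against angle), averaged per embryo, and report alignment separately. Measure medial myosin and the boundary cable separately, normalising to nearby epidermis.

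Live imaging is better if your question concerns pulsing, which snapshots miss. If the reporter is already in your mutant, spend a spare slot filming every 5 to 10 seconds for 15 minutes.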